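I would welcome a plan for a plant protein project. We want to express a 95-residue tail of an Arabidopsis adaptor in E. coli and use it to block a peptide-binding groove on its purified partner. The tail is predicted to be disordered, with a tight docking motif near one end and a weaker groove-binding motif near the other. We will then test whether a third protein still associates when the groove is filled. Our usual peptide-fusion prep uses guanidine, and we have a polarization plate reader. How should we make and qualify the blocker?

Purify the tail natively, and qualify it by how well it occupies the groove. A fragment without a predicted fold can still be sensitive to its preparation. His-TAT-NOS1AP[400–506] from a denaturing protocol competes for the nNOS PDZ pocket about thirtyfold more weakly than native material, while binding only about threefold more weakly in a no-wash pulldown. Its strong anchor likely masks the defect. Your adaptor may not share this behaviour, but if it does, an unfilled groove could make the third protein look groove-independent.

1. Copy a working native protocol with lysozyme lysis, keeping denaturant out throughout. Exchange into assay buffer, spin out insoluble material and measure the soluble concentration.

2. Obtain a fluorescent peptide that binds only the groove. Titrate your partner protein against it to get the probe's dissociation constant for that batch.

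3. Fix probe and partner at concentrations that give a clear polarization signal, and titrate in the tail. Include wells with probe alone and wells without competitor.

4. Fit the competition constant, Kc, with a competitive binding model that uses the measured probe constant and accounts for depletion. A Kc above the tail's overall dissociation constant does not by itself indicate damage. The proper benchmark is native material of the same construct.

5. If yield forces you to use guanidine, keep a small native reference batch. Confirm the denatured product's intact mass and run both competition curves together.

6. Should they differ, remember that lysis and buffers may differ too. To test denaturation itself, split a native batch, denature one half and mock-treat the other, then compare them at matched soluble concentrations in the same buffer.

Run the third-protein experiment with native material, or a batch shown to match it, at a dose that demonstrably displaces the groove probe.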